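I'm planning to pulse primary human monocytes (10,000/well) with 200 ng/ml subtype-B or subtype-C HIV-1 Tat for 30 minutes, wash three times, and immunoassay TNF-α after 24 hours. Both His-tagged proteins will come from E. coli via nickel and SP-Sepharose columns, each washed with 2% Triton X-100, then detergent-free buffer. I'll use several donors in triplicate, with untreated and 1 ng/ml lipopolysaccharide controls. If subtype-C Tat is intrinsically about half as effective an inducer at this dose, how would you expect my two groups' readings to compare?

Let's follow a monocyte through the day. For thirty minutes it meets roughly 15 to 20 nM Tat, which sticks to its surface and starts signalling within minutes. Washing removes free protein, but bound and internalised Tat remains. TNF-α is secreted mainly over the next several hours and accumulates in the fresh medium, so the 24-hour sample still records that early response.

What else does the cell meet? Bacterial endotoxin is the serious candidate, because basic Tat can carry it and monocytes respond to tens of picograms per millilitre. An equal amount in both preparations would pull our ratio towards one, while unequal amounts could push it either way. However, detergent washing on two successive columns is an effective way to strip it. At a plausible residual level of 0.1 endotoxin unit per microgram, we would deliver roughly 2 pg/ml, briefly, which is unlikely to rival Tat. An endotoxin assay on each batch would confirm that.

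Could the Triton itself hurt the cell? We would need something approaching 0.01% in the well. After detergent-free washing, elution and perhaps a thousandfold dilution of the stock, we should be far below that.

We therefore expect subtype C to give about half the TNF-α of subtype B after subtracting the untreated background. Absolute amounts will vary considerably between donors, so we compare the two within each donor. The raw ratio will sit a little above one half if background secretion is appreciable.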